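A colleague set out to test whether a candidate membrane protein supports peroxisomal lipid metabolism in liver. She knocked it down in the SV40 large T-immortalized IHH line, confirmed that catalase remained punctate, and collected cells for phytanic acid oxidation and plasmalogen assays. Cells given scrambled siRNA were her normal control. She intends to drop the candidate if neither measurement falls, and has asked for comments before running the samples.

A negative result here could wrongly eliminate the candidate. IHH has no detectable PEX7, so enzymes using peroxisomal targeting signal 2 (PTS2) are stranded in the cytosol and both readouts start markedly low. Catalase, a PTS1 protein, and β-oxidation still appear normal.

She should co-stain her scrambled controls for thiolase, expecting diffuse signal around the catalase puncta. She should then repeat the knockdown in HepG2 for α-oxidation and in control skin fibroblasts for plasmalogens. HepG2 is sometimes very poor in plasmalogens and needs measuring against fibroblasts before serving both purposes.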